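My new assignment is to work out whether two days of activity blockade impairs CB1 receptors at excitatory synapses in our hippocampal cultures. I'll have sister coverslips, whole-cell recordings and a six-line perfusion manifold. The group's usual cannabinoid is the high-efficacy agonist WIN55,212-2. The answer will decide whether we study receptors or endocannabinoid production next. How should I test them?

Whatever I choose, a pass will close off a line of inquiry, so a partly broken system must be able to fail. If success takes only a little activity, it won't. I remember that Campylobacter with partly defective flagella can clump normally in saline, and that a little detergent in broth brings out the defect, possibly by making adhesion harder.

WIN could be my saline. It probably gets its full effect from a minority of receptors, and could send us after production when the fault is in reception.

Even a complete WIN curve, with a normal EC50, can hide CB1 impairment that leaves hardly any endocannabinoid signaling. Reports are mixed, so I'll test that here. I'll run the endogenous ligand 2-AG at 0.1–10 µM and the partial agonist THC at 0.01–1 µM, with WIN as comparator, all at 0.1 Hz. If 2-AG and THC both work less well after blockade, I'll report reduced CB1 function, even with WIN unchanged.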